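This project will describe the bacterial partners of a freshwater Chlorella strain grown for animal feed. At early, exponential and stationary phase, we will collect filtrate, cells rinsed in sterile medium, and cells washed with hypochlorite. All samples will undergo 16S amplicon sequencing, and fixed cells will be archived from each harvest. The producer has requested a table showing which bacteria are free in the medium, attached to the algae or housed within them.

Association will be assessed at each phase from rinsed cells relative to filtrate. Associated taxa that decline after hypochlorite will be tabulated as "closely associated, location unresolved," with both percentages shown. We will calculate no internal proportion from them.

This rule is needed because bleaching can reduce an algal endosymbiont from approximately a third of reads to below 5%. A footnote will explain that depletion may reflect attachment, an internal bacterium's abundant extracellular stage, or destruction of internal DNA. Support is confined to one symbiont in a different host, and DNA damage has not been shown, so no correction will be applied.

Unclassified sequences will be placed phylogenetically, and members of obligately intracellular groups will be imaged first. Alternative hosts will be sought by 18S sequencing.

A taxon will be entered as attached, internal or both only after fluorescence in situ hybridization of archived cells with specific and antisense probes. We will score many cells in orthogonal confocal views, since carriers may be uncommon, and confirm by transmission electron microscopy where feasible.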